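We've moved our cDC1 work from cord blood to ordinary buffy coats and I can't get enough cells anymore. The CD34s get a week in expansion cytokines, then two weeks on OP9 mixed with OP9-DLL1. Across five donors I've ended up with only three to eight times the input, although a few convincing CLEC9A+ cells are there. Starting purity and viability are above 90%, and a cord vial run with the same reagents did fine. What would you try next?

Most likely the cord protocol doesn't suit non-mobilised progenitors, since your control clears the reagents. They can stall in cytokines alone and grow poorly on OP9 stroma. I'd compare these on two donors, counting cDC1s per starting CD34+ cell:

1. Skip expansion and replace plain OP9 with human marrow mesenchymal stromal cells (MSCs) to support growth. Seed 1,000 progenitors per round-bottom 96-well on 2,250 MSCs (16 Gy) and 750 OP9-DLL1 (30 Gy) plated a day earlier. Not every lab needs MSCs, so plate directly on your current feeders too.
2. Add SCF and GM-CSF, if absent, at 20 ng/mL each during coculture, alongside 100 ng/mL FLT3L.
3. Harvest some wells at day 21, in case differentiation is slower.

In your current protocol, count and stain for CD34 at transfer. Little growth by then points to expansion, while stalling afterwards points to coculture. Request same-day buffy coats too. If yields remain short, use leukapheresis cones for more input, or mobilised CD34+ cells for large experiments.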